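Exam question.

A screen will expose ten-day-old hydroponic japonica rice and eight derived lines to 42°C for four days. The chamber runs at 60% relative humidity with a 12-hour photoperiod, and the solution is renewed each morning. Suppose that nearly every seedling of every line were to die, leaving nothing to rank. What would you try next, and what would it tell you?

Model answer. The plants face prolonged heat in air that is far from saturated, which imposes a demand for water as well as a high temperature. Evaporation cools a living surface only by spending water, and if the spending exceeds the rate of resupply for long enough, the cooling comes with dehydration.

In this chamber the vapor pressure deficit is about 3.3 kPa. Fresh solution keeps water available to the roots, but cannot make them deliver it faster. The deaths would therefore probably reflect drying in part, and it would be premature to call all the lines equally heat sensitive. Drying the air further to cool the leaves would be likely to make matters worse.

I would next add a near-saturated treatment. Young rice can survive days at this temperature better in such air, even though evaporative cooling is suppressed. The evidence is narrow, so I would pilot three and four days at both humidities, seeking partial survival. I would then test every line in three independent experiments of about 50 seedlings per group, scoring after ten days of recovery. Leaf temperature and relative water content would check the explanation: seedlings at 60% that are no hotter, yet drier and more often dead, would point to dehydration. Any line whose lead diminishes near saturation probably owes part of it to retaining water.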